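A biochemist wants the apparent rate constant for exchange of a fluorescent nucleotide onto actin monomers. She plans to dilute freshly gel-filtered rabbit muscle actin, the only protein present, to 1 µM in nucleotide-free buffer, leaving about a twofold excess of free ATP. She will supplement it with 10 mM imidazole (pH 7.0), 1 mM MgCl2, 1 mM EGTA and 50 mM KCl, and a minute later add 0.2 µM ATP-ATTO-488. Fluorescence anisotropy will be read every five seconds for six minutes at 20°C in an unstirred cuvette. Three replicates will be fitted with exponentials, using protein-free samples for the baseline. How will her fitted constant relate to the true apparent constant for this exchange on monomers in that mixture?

Anisotropy rises as the small, rapidly tumbling analogue binds actin. Binding requires the resident ATP to leave, and the analogue then competes with free ATP for the empty site. An exponential fit gives the apparent constant for that process in this particular mixture, which is the quantity she wants.

The KCl and magnesium also favour polymerisation, and 1 µM actin is above the critical concentration of roughly 0.1 µM. Filaments would matter if they took up a substantial share of the actin during the recording, because their subunits barely exchange nucleotide and give a higher anisotropy. However, exceeding the critical concentration only makes assembly possible, and its speed is limited by nucleation, which is very unfavourable and falls steeply with concentration. Pure actin at 1 µM and 20°C takes roughly tens of minutes to hours to assemble substantially. Fresh gel filtration removes oligomers that could act as seeds, no nucleating protein is present, and there is no stirring to break filaments and multiply their ends. Her sample spends only seven minutes in salt, so it will remain almost entirely monomeric.

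Readings every five seconds are ample for exchange occurring over tens of seconds to minutes, and the protein-free samples establish the starting anisotropy. Her fitted constant should therefore match the true apparent constant for exchange on monomers in that mixture, within ordinary fitting and replicate error.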